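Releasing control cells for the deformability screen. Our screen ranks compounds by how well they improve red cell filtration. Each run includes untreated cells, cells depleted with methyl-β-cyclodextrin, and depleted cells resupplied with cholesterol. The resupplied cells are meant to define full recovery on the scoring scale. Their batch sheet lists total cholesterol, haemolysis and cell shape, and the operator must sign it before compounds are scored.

1. Confirm that cholesterol has returned without overshoot, but do not sign yet. Cells with normal content can still lack cholesterol-enriched rim domains and filter poorly. Using them to define full recovery would inflate compound scores.
2. Take fresh aliquots of all three controls from one donor, since refrigeration removes domains.
3. Incubate them with 0.55 µM mCherry-D4 for 25 minutes at 20 °C, then wash. This probe reveals cholesterol domains on living cells.
4. Allow four minutes on poly-L-lysine, replace the medium, wait four more, and image confocally. Keep these times fixed because spreading alters domains.
5. Tally rim and central domains per face, then calculate rim/(rim + central). This is the deciding measurement, because central domains can return alone.
6. Release the batch only if content, counts and rim fraction lie within limits previously set from untreated replicates. Otherwise, record what recovered and anchor the scale to untreated cells.
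7. Recheck whenever the recipe or temperature changes. Evidence covers only one room-temperature regimen and does not show that rim domains cause good filtration.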